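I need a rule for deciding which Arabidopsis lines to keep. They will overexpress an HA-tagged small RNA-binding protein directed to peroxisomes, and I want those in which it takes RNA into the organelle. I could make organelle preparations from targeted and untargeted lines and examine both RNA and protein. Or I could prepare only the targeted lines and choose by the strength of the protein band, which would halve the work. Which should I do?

I must probe for the cargo in peroxisomes from lines with and without the signal, so I'll take the first option. In Arabidopsis, a fusion like mine can deliver small RNA and be plentiful in total extract, yet hardly show in the purified organelles. Choosing by band strength could cost me a working line, and an antibody against the protein itself can give a weak band too.

I'll pick a known cargo and confirm that both lines have it in their total RNA, since otherwise its absence from the control fraction would tell me nothing. Then I'll purify the two samples in parallel, check that they contain similar amounts of hydroxypyruvate reductase, and probe for that RNA. For the fusion blot I'll load more than for the marker, setting the amount with a loading series, though the band may stay faint.

A clear band that depends on the signal will be enough. With a faint band, I'll keep the line if cargo arrives only with the signal. With neither protein nor cargo, I'll record import as unproven.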